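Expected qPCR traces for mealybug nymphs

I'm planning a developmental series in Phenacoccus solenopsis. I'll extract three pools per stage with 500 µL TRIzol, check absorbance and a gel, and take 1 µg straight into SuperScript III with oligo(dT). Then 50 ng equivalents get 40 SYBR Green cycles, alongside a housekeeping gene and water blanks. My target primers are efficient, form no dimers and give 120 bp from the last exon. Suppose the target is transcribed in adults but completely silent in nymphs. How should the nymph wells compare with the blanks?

SYBR Green reports double-stranded product, regardless of whether the template was cDNA or genomic DNA. A silent gene is still present in every nymph's genome, and primers sitting within the last exon will copy the same 120 bp from it. Your RNA goes straight into reverse transcription without DNase, so any DNA carried through TRIzol reaches the wells. Oligo(dT) offers no protection, because genomic DNA needs no reverse transcription.

The question is whether enough survives to matter. As a rough estimate, DNA at 0.1–1% of your 50 ng would be 50–500 pg. With a haploid genome of a few tenths of a picogram, that is hundreds to a couple of thousand copies, whereas 40 cycles can detect just a few. To stay blank, your preparations would need contamination below roughly 0.001%, which TRIzol alone is unlikely to achieve with whole insects. Absorbance cannot distinguish this DNA from RNA, and the gel could easily miss it. The housekeeping gene would also look fine, since its abundant cDNA would swamp the genomic contribution.

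I would therefore expect the nymph wells to give proper amplification curves, very roughly at Cq 26–33, while the water blanks stay flat. The product will have the same size and melting peak as the adult product, so it will look like low expression even though there is no transcript.

Treat the RNA with DNase and run a no-RT control for each pool at the same RNA input. If possible, also use primers spanning an exon junction. With a truly silent gene, untreated nymph samples should give about the same Cq with and without reverse transcriptase, and effective DNase treatment should bring both to or near the blanks while adult signal persists.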